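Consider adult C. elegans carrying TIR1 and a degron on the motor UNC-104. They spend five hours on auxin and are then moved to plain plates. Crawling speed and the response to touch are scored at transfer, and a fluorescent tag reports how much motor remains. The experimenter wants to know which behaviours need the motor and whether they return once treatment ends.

Measure each behaviour's onset under continuous auxin, in age-matched adults, before interpreting the transfer.

Suppose protein becomes scarce at time a and a behaviour declines at time b. Its lag is b − a. A pulse ending at P leaves it looking intact if P < b. But protein stays low for a further time R, so the shortage lasts P + R − a. Failure after transfer is therefore possible when P < b < P + R, even while another behaviour recovers.

This model is approximate, so measure protein and both behaviours 0, 24 and 48 hours after transfer.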